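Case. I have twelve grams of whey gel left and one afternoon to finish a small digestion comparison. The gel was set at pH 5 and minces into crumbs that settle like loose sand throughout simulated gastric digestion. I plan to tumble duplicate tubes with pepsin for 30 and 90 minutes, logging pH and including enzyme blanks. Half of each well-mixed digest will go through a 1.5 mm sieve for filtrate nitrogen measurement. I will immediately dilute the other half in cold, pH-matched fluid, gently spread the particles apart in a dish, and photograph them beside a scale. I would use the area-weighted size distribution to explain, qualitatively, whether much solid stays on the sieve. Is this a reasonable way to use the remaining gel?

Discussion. Twelve grams spread over four digests and up to four blanks gives about 1.5 grams per tube, or 0.75 grams per half. A 2 mm crumb weighs roughly 4 milligrams, so that is nearly two hundred crumbs per photograph at the start, and more if they are finer. That should be plenty for a qualitative comparison.

My main question is whether the dish shows the same objects that meet the sieve. Whey protein near pH 5 is close to its isoelectric point and can clump. If the digest formed cohesive masses, spreading them apart would show small particles while the sieve retained large lumps. But your crumbs behave like loose sand throughout digestion, so gently separating them should only remove overlaps. That concern does not survive.

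Could they change before you photograph them? Matching the pH avoids a new round of swelling or precipitation, while cooling and dilution should slow pepsin severalfold or more. A few minutes in that state is small beside the hour separating your time points.

Area weighting is not mass weighting, since a 3 mm crumb has nine times the area of a 1 mm crumb but twenty-seven times the volume. The images will therefore tend to understate the coarse share of the mass, and some elongated pieces may pass through end first. Those effects would matter for predicting a retained percentage, but you only want to see whether much material is clearly larger than the mesh. Filtrate nitrogen will count both dissolved protein and fine crumbs, which fits a question about passage through the sieve.

The sand-like settling does have one practical consequence. A millimetre crumb a few percent denser than the fluid sinks at around a centimetre per second, so a well-mixed tube separates within seconds. Pouring off half risks giving the sieve the liquid and the camera the solids. I would keep the digest moving while dividing it with a wide-mouthed scoop.

With the split done that way, I am fairly confident this is a good use of your remaining gel, and I would run it this afternoon.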